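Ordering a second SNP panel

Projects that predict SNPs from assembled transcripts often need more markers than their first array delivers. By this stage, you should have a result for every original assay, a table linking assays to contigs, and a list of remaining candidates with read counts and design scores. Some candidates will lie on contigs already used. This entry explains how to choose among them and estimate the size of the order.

Predicted SNPs on one contig often share their supporting reads, whereas well-separated assays use different oligo sites. Misleading reads can therefore spoil many predictions, while an intron under an oligo usually spoils only that assay. A single "did not work" label hides this difference.

1. Record each earlier result as failed, monomorphic, polymorphic or probably paralogous. Suspect paralogy when observed heterozygosity exceeds about 0.9, since differences between gene copies can make nearly everyone look heterozygous.
2. Check who was genotyped. A few individuals, or a population distant from the discovery sample, can make good SNPs appear monomorphic and change the ranking below.
3. Choose untried and failed contigs first, treating them as equals and avoiding the failed oligo sites. A fresh site on a failed contig generally performs about as well as one on a new contig.
4. Leave monomorphic contigs until last, regardless of design score, which cannot reveal erroneous reads or a rare haplotype. For indispensable genes, allow roughly three assays per marker where you would otherwise allow two. This step and the previous one matter most.
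5. Favour candidates with three or more minor-allele reads from different individuals, because two reads are weak support. The benefit is unconfirmed, and you will select more common alleles.
6. Apply these rules to hand-picked genes too. A variant seen in one family's library may be scarce elsewhere.
7. Size the order using expected markers = Y × (U + F + 2M/3). Here Y is the first array's usable yield, and U, F and M count assays on comparable untried, failed and monomorphic contigs.
8. After a pilot or full run, calculate assay success and the polymorphic share of working assays for each category, with binomial confidence intervals. Multiply the two rates and revise your priorities. The default weights have slender support, and failure may repeat more in species with short exons or dense polymorphism.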